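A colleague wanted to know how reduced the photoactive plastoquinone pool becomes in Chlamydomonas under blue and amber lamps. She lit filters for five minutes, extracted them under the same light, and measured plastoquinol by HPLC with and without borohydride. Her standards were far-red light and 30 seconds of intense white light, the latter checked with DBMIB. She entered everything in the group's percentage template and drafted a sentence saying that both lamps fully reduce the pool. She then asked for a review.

Scaling between two standards is customary, but it assumes that a fixed pool responds while stored plastoquinone stays untouched. In this alga, that can fail within minutes. Expect about half the total to be reduced in the white-light standard, and possibly two-thirds after five minutes at moderate intensity. The DBMIB check supports saturation of the fast-responding pool without bounding what happens later. "Fully reduced" may therefore conceal a real difference between the lamps.

She should return to the peak areas and divide each untreated signal by its borohydride-treated counterpart. That ratio, F, belongs at the front of the results, with both standards and each lamp's spectrum, intensity and exposure time.

She should then remove any cap in the template, restore any rejected high readings, and calculate 100 × (F − F_far-red)/(F_white − F_far-red), including uncertainty in the standards. An index above 100% means reduction beyond the calibrated pool.

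The draft may suggest exchange with storage, provided it says the evidence is indirect. Sampling several exposure times and measuring total plastoquinone per cell would help distinguish recruitment from new synthesis.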